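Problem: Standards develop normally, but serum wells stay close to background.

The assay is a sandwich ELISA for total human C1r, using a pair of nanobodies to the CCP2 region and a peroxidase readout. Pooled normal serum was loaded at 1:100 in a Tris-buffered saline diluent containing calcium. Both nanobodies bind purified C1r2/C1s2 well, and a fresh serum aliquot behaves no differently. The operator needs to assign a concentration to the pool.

The usual response is to keep the calcium and adjust the dilution, but this can leave C1r locked in its complex. Nearly all serum C1r is bound with C1s and C1q in calcium-dependent C1, which probably obscures the epitopes. Affinity for the tetramer does not show that both nanobodies can reach C1r when C1q is present. Simply omitting calcium can also fail at 1:100, whatever equilibrium calculations predict.

**Remedy: Dissociate C1 with EDTA.**

1. Make PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA (1 mL of 0.5 M stock per 100 mL). Leave out calcium.
2. Dilute the pool 1:100 in it, then continue diluting in this buffer to reach the standard range. A pool at 50 µg/mL starts at 500 ng/mL.
3. Prepare purified C1r standards in this buffer too. For a tetramer standard, multiply its mass by 0.52 to get C1r mass.
4. Incubate on the capture plate for two hours at 37 °C, wash, and detect. Preincubation is not known to be needed, so compare direct loading with one hour in EDTA at 4 °C.

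**Verify the assay before assigning a value.**

1. Test the pool and purified C1r with and without EDTA. Improvement in the pool alone points to unmasking.
2. Check that raising the EDTA brings no further gain, and that treated serum reads like matched EDTA plasma.
3. Check that C1r-depleted serum and purified C1s stay near blank, since cross-reaction with C1s is possible.
4. Require agreement between dilution-corrected values. Good spike recovery is insufficient, because added C1r may be visible while the native protein stays hidden.

Support for this remedy is narrow and covers detection rather than accurate quantification. High salt is untested as an alternative. Binders to exposed epitopes may not need EDTA, and aliquots intended for intact C1 or activity assays must not receive it.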